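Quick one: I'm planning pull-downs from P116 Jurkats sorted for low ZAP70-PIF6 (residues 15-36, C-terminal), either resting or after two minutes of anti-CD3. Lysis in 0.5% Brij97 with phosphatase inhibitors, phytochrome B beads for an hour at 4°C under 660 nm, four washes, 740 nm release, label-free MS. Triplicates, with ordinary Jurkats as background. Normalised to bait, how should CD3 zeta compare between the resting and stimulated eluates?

ZAP70 binds zeta through its tandem SH2 domains, and tight binding needs both tyrosines of an ITAM to be phosphorylated. Resting Jurkats have some basal phosphorylation, so a little zeta may come down without stimulation. Anti-CD3 drives Lck to phosphorylate many more ITAMs, and two minutes is around the peak of that response. P116 cells have no endogenous ZAP70 to compete for those sites, and low expression helps by limiting the pool of free bait. A short C-terminal tag is also well away from the N-terminal SH2 domains.

The thing I'd wonder about is whether the difference survives an hour of capture and four washes. To erase it, you would need to lose the phosphates or nearly all of the bound receptor. You have phosphatase inhibitors, everything is cold, Brij97 is mild enough to preserve the receptor complex, and two-site SH2 binding is tight enough for ordinary co-immunoprecipitation on this timescale. Some loss could shrink the difference, but it is unlikely to remove it. Release at 740 nm acts on the phytochrome-PIF interaction, so zeta should leave the beads along with the bait.

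For the comparison, use the ordinary Jurkats to establish background, then divide zeta intensity by ZAP70 intensity in each tagged replicate. Only a fraction of the bait will be receptor-bound, so that ratio can be small even after good stimulation. If zeta is undetected at rest, report it as stimulation-dependent without putting an exact fold change on it.

Normalised to bait, CD3 zeta should be clearly higher in the stimulated eluates, as a rough guess by several-fold, with the other CD3 chains rising alongside it.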